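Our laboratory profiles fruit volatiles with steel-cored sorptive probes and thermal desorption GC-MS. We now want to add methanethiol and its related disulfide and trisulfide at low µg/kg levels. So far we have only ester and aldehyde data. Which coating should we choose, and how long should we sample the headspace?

The steel core matters here. Even with carbon coatings, such probes can miss methanethiol and may inflate polysulfides, possibly through oxidation. Instead, suspend a thin-film SPME device and one glass-jacketed PDMS stir bar above 3 g of unstirred sample, with internal standard, in a sealed 20 mL vial. Extract at 40 °C for 150 minutes, desorb them together, and calibrate in matrix. Results differ between laboratories, so spike methanethiol alone near 10 µg/kg and confirm that it appears without the disulfide or trisulfide growing.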